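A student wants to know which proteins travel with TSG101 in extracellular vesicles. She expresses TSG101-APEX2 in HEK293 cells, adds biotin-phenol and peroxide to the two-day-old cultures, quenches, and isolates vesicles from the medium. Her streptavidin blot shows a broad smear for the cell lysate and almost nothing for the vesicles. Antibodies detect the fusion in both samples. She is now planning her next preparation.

Vesicles dispersed in culture medium can remain undetectably labelled even when they contain APEX2 and neighbouring cells label strongly.

**Would concentrating her treated sample help?**
No. Concentration must precede the reaction, possibly because dilution hampers labelling.

**What should she do next?**
She should clear untreated conditioned medium, ultrafilter it tenfold and precipitate the vesicles with polymer. The unlysed pellet then receives 500 µM biotin-phenol for 30 minutes, 1 mM H2O2 for one minute, and quenchers.

**How will she recognise success?**
Its smear should clearly exceed a no-peroxide pellet's. Supporting evidence is sparse, so this check matters.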